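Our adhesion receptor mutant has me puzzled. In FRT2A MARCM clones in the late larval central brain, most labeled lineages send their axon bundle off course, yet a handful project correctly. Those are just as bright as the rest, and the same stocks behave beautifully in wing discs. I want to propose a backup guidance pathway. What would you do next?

First establish that the correctly projecting lineages lack the receptor gene. Brain neuroblasts can silence tub-GAL80 without recombination, producing bright, entirely heterozygous lineages. This is rare in wing discs, so they offer no reassurance. Add a GAL4-independent marker to the GAL80 arm, distal to FRT2A, and accept only clones that lose it, judging this blind to trajectory and reporting the failures. Alongside, measure central brain clones per lobe in matched larvae with and without heat shock. If the unshocked-to-shocked ratio resembles your correctly projecting fraction, you may need no backup pathway.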